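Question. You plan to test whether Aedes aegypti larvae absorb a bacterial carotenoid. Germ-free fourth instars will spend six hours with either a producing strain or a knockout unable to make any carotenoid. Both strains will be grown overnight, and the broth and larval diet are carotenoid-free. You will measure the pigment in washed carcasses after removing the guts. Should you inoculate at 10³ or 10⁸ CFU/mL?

Model answer. Unabsorbed pigment in the gut might seem a problem, but dissection removes it.

Adding plenty of pre-grown material can supply a control with whatever it supposedly lacks. In development screens, 10⁸ CFU/mL can hide a knockout's defect, probably because larvae obtain replacement nutrients by digesting the inoculum. For that to happen here, the mutant cells would have to contain the pigment. They can neither make it nor acquire it from broth or diet, so no quantity of them can supply it.

Choose 10⁸ CFU/mL for both strains. Six hours is too short for a sparse inoculum to build comparable biomass, and ample feeding gives the best chance of detecting absorption.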